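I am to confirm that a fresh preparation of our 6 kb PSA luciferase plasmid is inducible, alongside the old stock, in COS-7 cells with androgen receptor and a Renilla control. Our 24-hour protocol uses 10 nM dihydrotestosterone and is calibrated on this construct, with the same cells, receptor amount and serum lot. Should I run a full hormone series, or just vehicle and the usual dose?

Uneven transfection is the obvious worry, but Renilla covers that.

Letting one concentration decide yes or no gives me pause, because a capable system looks dead below its threshold. PSA can do that at 1 nM, a dose ample for tandem-element reporters, while responding strongly at 10 nM. Reports vary, so each lab needs to check its own curve.

For that trap to operate, however, the dose must come from somewhere else, such as another promoter or a binding constant. Ours comes from this very construct under these conditions, so the check is already done. A sound preparation has the same promoter and the same hormone requirement. I'll run vehicle and 10 nM on both stocks and compare their fold induction.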